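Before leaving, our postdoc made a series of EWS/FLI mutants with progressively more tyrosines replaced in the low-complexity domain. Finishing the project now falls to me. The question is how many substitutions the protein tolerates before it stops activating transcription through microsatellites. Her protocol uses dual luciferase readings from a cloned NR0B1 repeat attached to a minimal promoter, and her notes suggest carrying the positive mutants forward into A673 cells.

If I advance only her positives, I may put the cutoff too early. Losing tyrosines can nearly eliminate activation of a stand-alone repeat while sparing activation of the intact promoter. Nobody knows how common that is, and changing the repeat's length is no dependable remedy.

I'll test the whole series in parallel on her construct and on a promoterless firefly vector carrying about 1.6 kb of native NR0B1 promoter, with the same repeat and its own start site. Repeat-deleted counterparts will check microsatellite dependence. Wild type, empty vector and an EWS-domain deletion accompany both, with protein levels matched.

Each reporter gets its own curve of (F_mutant − 1)/(F_wild-type − 1), where F is firefly/Renilla relative to empty vector. Only mutants within the deletion control's replicate range on both count as inactive in these assays. Those passing just one are context-dependent, and may be only partly functional in cells.

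For A673 knockdown and rescue, I'll take active, context-dependent and negative examples, compare their transcriptomes with wild-type rescue, and assess colony formation separately.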